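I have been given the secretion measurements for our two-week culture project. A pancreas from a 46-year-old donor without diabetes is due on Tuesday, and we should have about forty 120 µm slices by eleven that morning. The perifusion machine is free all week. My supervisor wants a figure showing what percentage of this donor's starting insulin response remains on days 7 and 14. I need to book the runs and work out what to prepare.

Every percentage will depend on the starting run, so its timing matters most. Tuesday afternoon is tempting, but newly cut slices respond weakly to glucose for a while, probably from stress. The usual hours in buffer don't seem to fix that. If I divide by a depressed starting value, our cultures will look better preserved than they are. I'll give the slices about 24 hours to recover and book Wednesday.

They need oxygen while they rest, and submerged transwells risk starving their centers. I'll use perfluorocarbon-bottomed 35 mm dishes coated with collagen and fibronectin, each holding 1 mL and no more than three slices.

My medium will be BrainPhys at 5.5 mM final glucose, with 2% insulin-free B27, GlutaMAX, glutamate, HEPES and antimicrobials. Against self-digestion I'll add 100 µg/mL soybean trypsin inhibitor and 10 µg/mL each of aprotinin and chymostatin. The incubator should be humidified, at 30 °C and atmospheric oxygen. Feeding every 8–12 hours means coming back on Tuesday night.

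At eleven on Wednesday, I'll start 60–90 minutes of shaking in 37 °C Krebs buffer with 3 mM glucose. Then I'll load three or four slices per chamber and flush with that buffer for 90 minutes at 100 µL/min. Around two, I can begin one-minute fractions through 3 mM glucose, 16.7 mM glucose, low glucose again and 30 mM KCl.

I want a steady basal level and distinct responses to both stimuli, though not necessarily two phases. I'll divide each fraction by mean basal insulin and express later areas under that curve as percentages of Wednesday's, for this donor only. I'll read the raw values too, since leakage drags the index down.

The evidence for this timing is slim, so I won't call it optimal or equivalent to secretion in the body. Running a few neighboring slices on Tuesday will show me how much the rest changes things here.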